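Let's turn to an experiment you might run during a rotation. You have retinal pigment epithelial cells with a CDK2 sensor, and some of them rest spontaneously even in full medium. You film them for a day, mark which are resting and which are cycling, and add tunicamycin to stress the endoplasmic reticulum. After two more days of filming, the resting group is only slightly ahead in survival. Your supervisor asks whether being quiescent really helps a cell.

You can't answer yet, because those marks describe the cells before the drug arrived. Depending on the stress, anywhere from about a fifth to nearly all cycling cells may then become quiescent. Call that fraction f. Survival in your cycling group equals f times the survival of converters, plus (1 − f) times the survival of cells that keep cycling. Suppose three quarters convert and do as well as resting cells. A true 40-point advantage would then look like ten.

So follow the sensor to the end, through every division, and draw three survival curves: already quiescent, converting and persistently cycling. Report each class's share. Remember that a cell must live long enough to convert, so also classify survivors at a fixed time after most conversions and compare their subsequent survival.

Finally, give drug and vehicle to wild-type and p21-knockout cells, which lack spontaneous quiescence. Extra drug-induced death in the knockout supports protection, although p21 has other jobs. The evidence for this approach comes from one epithelial line, so measure f yourself.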